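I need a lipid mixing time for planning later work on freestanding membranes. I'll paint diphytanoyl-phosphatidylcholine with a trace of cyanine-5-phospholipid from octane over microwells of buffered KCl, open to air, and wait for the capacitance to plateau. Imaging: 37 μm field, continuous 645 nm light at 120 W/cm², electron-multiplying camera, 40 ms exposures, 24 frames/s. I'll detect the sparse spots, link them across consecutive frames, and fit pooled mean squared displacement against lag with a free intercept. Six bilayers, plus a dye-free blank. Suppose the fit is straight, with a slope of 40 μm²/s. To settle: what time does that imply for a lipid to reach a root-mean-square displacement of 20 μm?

In two dimensions, mean squared displacement grows as 4Dt, so the slope corresponds to D = 10 μm²/s, reasonable for a fluid, solvent-containing freestanding bilayer. The question is whether the imaging could distort that slope substantially.

Cy5 can blink, splitting trajectories. Much of its flicker is faster than a 40 ms exposure and averages out, while longer dark periods end tracks without altering the steps already recorded. Bias would require frequent false links or disappearance that depends on movement. With sparse spots and consecutive-frame linking, blinking mainly costs data.

Bleaching competes with resupply. At 120 W/cm², each dye is excited roughly 3 × 10⁵ times per second. A rough bleaching yield of 10⁻⁶ to 10⁻⁵ in aerated buffer gives a lifetime of 0.3–3 s, or about 7–70 frames, whereas replenishing the field takes several seconds or more. The centre will therefore lose spots, but surviving molecules diffuse at the same rate, and tracks should be long enough for a short-lag fit.

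Motion during and between exposures is appreciable. The root-mean-square step is about 1.3 μm per frame, small against the 37 μm field but enough to blur spots. Roughly a hundred or more detected photons per frame should still make them detectable with this camera. Blur subtracts a constant of about 0.5 μm² from the mean squared displacement, and localisation error adds another constant, both absorbed by the free intercept. A linking radius of 3–4 μm retains virtually all steps.

The slope can therefore be used directly: t = (20 μm)² ÷ 40 μm²/s = 10 s. A lipid takes about 10 seconds to reach a two-dimensional root-mean-square displacement of 20 μm, provided the membrane extends well beyond that distance. No individual dye needs to remain visible for that long.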